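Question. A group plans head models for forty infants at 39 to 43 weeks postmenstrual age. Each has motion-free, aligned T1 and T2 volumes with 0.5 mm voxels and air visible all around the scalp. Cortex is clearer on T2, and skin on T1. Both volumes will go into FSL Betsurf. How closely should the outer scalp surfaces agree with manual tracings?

Model answer. Cropping is the usual worry with scans of the infant brain, but air is visible all around these heads, so it can be dismissed.

More important is that one boundary will be estimated from two inputs that show it unequally well. An extra input helps only if the procedure gives it no more trust than it merits. Otherwise it can draw the estimate away from a position that the better input had already settled.

Here T1 defines the skin, and the fainter T2 edge probably disturbs the fit. Expect a mean error of about one voxel or slightly less, concealing patches that are wrong by millimetres and occasionally by more than a centimetre. Whether those patches lie inside or outside the true scalp cannot be predicted. Judging by the mean, the group would wrongly call the models accurate throughout.

Adding T2 can nearly double Betsurf's mean neonatal scalp error and more than double its 95th percentile. The disadvantage runs from 32 to 44 weeks, so term infants are not spared. Automatic T1 thresholding is about as good on average as T1-only Betsurf, with much smaller worst errors. The group should start with it, fill the mask in all three planes, and extract a boundary one voxel thick. They should compare this and T1-only Betsurf against about a dozen tracings spread across the ages and, if the means are similar, keep the method with the smaller 95th percentile and maximum.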